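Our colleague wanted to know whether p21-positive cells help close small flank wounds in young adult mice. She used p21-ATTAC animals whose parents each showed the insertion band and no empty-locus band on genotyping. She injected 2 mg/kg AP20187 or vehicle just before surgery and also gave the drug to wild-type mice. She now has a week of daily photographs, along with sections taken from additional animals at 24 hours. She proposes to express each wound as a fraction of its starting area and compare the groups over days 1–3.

Her analysis can go ahead as proposed. Experiments like this can miss a real effect when the mice carry one transgene copy, which probably makes too little caspase for a single dose to kill effectively. However, neither parent had an empty locus to pass on, so all her animals are homozygous. There is no reason to rebreed or raise the dose.

Her schedule is also suitable. Cells at the wound margin begin making p21 from stored mRNA in about 90 minutes and contribute most at the start of repair, which her injection and comparison both cover.

She should divide each area by its day 0 value, compare drug with vehicle, and use the wild-type animals to look for effects of the drug itself. Findings vary between laboratories, so she should make the routine check on her 24-hour sections, counting cells positive for p21 protein in dermis and epidermis separately. She can then report a delay, or the lack of one, for whichever population was depleted.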